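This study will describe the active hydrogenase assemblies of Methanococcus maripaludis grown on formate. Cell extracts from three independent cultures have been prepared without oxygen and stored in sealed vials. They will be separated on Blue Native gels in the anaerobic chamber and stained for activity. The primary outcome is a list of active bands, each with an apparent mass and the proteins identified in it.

Gels are usually developed in chamber gas, but its few percent H2 supplies roughly thirtyfold less substrate than pure hydrogen and can conceal even a dominant assembly. We will therefore seal each gel in anoxic buffer containing 1 mM benzyl viologen, flush the vessel with 100% H2 at a vented station, and hold it under that gas. Bands will be scored from photographs once no more appear. Because the effect is untested here, chamber-gas duplicates matched for load, dye and time will serve as comparisons only.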